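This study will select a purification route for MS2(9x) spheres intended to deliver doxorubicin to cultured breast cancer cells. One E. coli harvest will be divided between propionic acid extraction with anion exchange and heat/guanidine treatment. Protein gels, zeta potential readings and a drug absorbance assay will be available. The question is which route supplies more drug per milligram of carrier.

The primary outcome will be uptake by finished spheres. Solution charge will play no part in selection, because acid-purified silk is less negative before assembly yet forms spheres about twice as negative. We expect roughly 70% higher loading from it, a figure specific to one batch that we will verify for this harvest.

Stocks will first be screened with a nucleic acid dye, since carryover would add both negative charge and drug binding. A positive stock will be treated with nuclease, cleared of fragments and retested to see whether any advantage remains.

Silk at 10 mg/ml will be mixed with ten volumes of 2 M potassium phosphate, pH 8, for 2 hours at room temperature. Overnight dialysis will use water for loading samples and 10 mM NaCl for zeta samples. Each 1 mg loading sample will stand overnight in 1 ml of 25 µg/ml aqueous doxorubicin. Loading will equal (starting concentration − supernatant concentration) × volume / sphere mass.

Differences will be attributed to whole routes, which vary in several steps. We will adopt acid purification once its cleanliness and higher uptake are confirmed.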